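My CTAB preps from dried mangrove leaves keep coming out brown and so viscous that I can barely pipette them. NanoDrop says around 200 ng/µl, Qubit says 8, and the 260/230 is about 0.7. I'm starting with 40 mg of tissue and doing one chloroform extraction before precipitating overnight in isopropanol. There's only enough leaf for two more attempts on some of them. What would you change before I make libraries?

You're most likely coprecipitating polysaccharides and oxidized phenolics, so trust the Qubit. Test these changes on a plentiful sample first:

- Grind 15 to 20 mg and wash two or three times with cold sorbitol buffer (0.35 M sorbitol, 100 mM Tris, 5 mM EDTA, 1% PVP, 1% mercaptoethanol). This should help most.
- Lyse in 1 ml of 3% CTAB with 2 M NaCl, 2% PVP and 2% mercaptoethanol, then extract twice with chloroform.
- Precipitate for only 20 minutes at room temperature, since overnight brings down more contaminants. Wash twice with 70% ethanol.

Aim for colorless DNA, a 260/230 above 1.8, and readings within twofold of each other. For scarce samples, first try an inhibitor removal column on the existing extracts, as 8 ng/µl is enough for most library kits.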